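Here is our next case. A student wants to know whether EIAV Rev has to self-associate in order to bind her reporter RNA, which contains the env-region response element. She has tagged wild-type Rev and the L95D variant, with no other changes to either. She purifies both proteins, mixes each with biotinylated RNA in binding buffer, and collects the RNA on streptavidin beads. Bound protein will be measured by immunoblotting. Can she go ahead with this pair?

Match the amounts of soluble protein going in, and run the comparison just as she planned. Unmodified L95D is a reasonable choice here.

When would we object to it? In an export assay in living cells, Rev must reach the nucleus, and L95D damages nuclear localization as well as self-association. It then fails even on transcripts that tolerate poor multimerization. That is when you add a C-terminal SV40 nuclear localization signal or switch to E109K. But our student pipettes purified protein straight onto the RNA. There is no nucleus to reach, so an added signal would correct nothing.

She should therefore titrate both proteins over the same range, include empty beads and an RNA lacking the response element, and compare bound protein with input. If the mutant shows similar specific binding, normal self-association is unnecessary for binding under these conditions. If it binds poorly, she checks folding and aggregation, as she would for any purified mutant. Either way, her conclusion concerns binding, and export would take a separate experiment.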